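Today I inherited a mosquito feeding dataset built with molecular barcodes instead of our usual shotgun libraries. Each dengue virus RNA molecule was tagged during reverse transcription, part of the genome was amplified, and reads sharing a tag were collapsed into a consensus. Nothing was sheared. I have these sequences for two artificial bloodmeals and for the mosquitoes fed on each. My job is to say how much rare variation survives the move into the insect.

The tags went on after the RNA had been in blood. If guanine oxidized there, every read in a family could inherit the same false G>U, inflating that batch's diversity despite the barcodes. I will therefore compare all twelve substitution rates across meals and mosquitoes, taking X>Y as Y bases at consensus X sites over total collapsed depth there. If rare G>U is enriched only in a meal, I will substitute an unaffected same-stock meal or sequence the stock. The evidence for such damage is slim, so comparable spectra mean no correction.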